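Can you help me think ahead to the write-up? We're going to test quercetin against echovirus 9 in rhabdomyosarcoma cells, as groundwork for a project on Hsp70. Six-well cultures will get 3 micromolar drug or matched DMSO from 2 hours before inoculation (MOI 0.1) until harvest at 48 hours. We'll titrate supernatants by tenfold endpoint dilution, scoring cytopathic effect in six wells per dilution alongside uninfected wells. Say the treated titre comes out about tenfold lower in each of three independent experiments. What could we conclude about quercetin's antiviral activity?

A lower virus yield can reflect unhealthy host cells, so toxicity is the first alternative to weigh. To explain a tenfold fall, quercetin would have to remove roughly 90% of the culture's productive capacity, or impair it enough for a smaller loss to compound over several infection cycles. Quercetin generally inhibits growth or kills cultured cells at tens of micromolar and above. At 3 micromolar for about two days, damage on that scale is unlikely, and matched DMSO accounts for the solvent. A cell count in uninfected, treated wells would document this for the write-up, but there is little reason to expect it to overturn the result.

Drug carried into the titration could, in principle, suppress cytopathic effect there. However, echovirus endpoints normally lie many tenfold dilutions out, and even a thousandfold dilution leaves only 3 nanomolar quercetin, so this can be dismissed. The assay's resolution is also adequate: six wells per dilution gives an uncertainty of roughly 0.2 to 0.3 log per titre, and a one-log fall in each of three independent experiments stands well clear of that.

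The supported conclusion is that quercetin has reproducible antiviral activity against echovirus 9 in rhabdomyosarcoma cells, with 3 micromolar reducing extracellular infectious yield by about 90% at 48 hours after infection at an MOI of 0.1. Because the drug was present throughout a multicycle infection, the result does not identify the affected step. Nor does it implicate Hsp70, since quercetin has many targets and suppression of Hsp70 induction usually requires considerably higher concentrations. A dose series with parallel viability measurements would give potency and selectivity, time-of-addition experiments would locate the step, and Hsp70 measurement and knockdown would test the proposed link.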